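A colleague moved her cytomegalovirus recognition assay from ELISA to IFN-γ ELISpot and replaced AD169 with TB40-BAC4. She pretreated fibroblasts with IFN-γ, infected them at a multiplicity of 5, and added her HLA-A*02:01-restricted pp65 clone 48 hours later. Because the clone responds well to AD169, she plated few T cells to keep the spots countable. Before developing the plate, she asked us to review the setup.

Her wells may show only background spots. Although TB40-BAC4 lacks US2, US3 and US6, its US11 appears sufficient to hide this epitope when T cells arrive so late, even after IFN-γ pretreatment. AD169 probably stays visible because it delivers unusually abundant pp65, making it a poor guide. She should run uninfected, peptide-loaded and AD169-infected targets alongside, so that an empty well can be interpreted. Findings vary among laboratories, and engineered T cells present from infection onward can respond to clinical-like strains. She should therefore test timing, dose and effectors separately with one virus stock.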